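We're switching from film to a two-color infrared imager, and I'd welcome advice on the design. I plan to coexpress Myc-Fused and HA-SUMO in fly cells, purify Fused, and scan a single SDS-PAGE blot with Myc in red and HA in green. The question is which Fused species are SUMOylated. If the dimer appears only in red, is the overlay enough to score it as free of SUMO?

No. Both channels depend on antibody binding, and the SDS-resistant Fused dimer keeps antibodies from recognizing its SUMO, even when that SUMO is epitope-tagged. A red band confirms that Fused reached the membrane, but a modified dimer can still be dark in green. Build the experiment around a sample of separated subunits.

1. Resolve the purified Fused on a preparative SDS gel and use the ladder to slice out the dimer. This removes the original monomers, which would otherwise be indistinguishable from the ones you release.
2. Recover the protein by electroelution and concentrate it.
3. Give it 4 to 8 days at −18°C in 2× SDS loading buffer.
4. Blot this material and scan both channels, checking in red that Fused now migrates as monomer.

Keep the long, cold incubation in your schedule, since it isn't established that extended heating would split the dimer and preserve its modifications. Book the imager for the end of that incubation, and score the dimer by the green signal on its released monomers.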